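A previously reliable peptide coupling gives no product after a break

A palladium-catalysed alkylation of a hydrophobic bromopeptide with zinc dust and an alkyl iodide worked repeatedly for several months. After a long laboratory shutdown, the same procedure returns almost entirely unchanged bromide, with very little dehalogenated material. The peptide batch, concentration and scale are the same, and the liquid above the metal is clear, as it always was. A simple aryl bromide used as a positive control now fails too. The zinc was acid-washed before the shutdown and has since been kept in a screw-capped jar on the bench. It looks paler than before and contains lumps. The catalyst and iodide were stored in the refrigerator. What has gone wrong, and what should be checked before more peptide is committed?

The zinc has most likely oxidised in the jar. Pale, lumpy dust suggests an oxide or carbonate coating, and untouched bromide with little dehalogenation fits an organozinc that never formed.

Use fresh dust, washed briefly with dilute HCl, then water, ethanol and ether, and dried under vacuum. Activate it in the vial with a little iodine or TMSCl, and store the remainder under argon.

Run the aryl bromide control with old and new zinc side by side, using fresh anhydrous solvent. If both fail, check a quenched aliquot by GC or NMR. Surviving alkyl iodide points to inadequate activation, whereas its consumption points to moisture or dead catalyst, so replace the catalyst and check the argon supply. Let refrigerated bottles warm before opening, and commit peptide only once the control works.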